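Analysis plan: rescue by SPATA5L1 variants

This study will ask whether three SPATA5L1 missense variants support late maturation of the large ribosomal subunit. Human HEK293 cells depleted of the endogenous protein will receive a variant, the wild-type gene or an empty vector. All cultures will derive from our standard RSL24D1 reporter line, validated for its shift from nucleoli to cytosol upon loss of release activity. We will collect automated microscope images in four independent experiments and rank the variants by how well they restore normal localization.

**Choice of readout.** Ranking by substrate fluorescence requires that failed release raise the cytosolic signal. That requirement is not met by RPL24C-YFP in Arabidopsis root meristems, whose cytosolic signal begins high and declines after OPNR complex knockout. Our human line is validated to move from nucleoli to cytosol, so we will measure RSL24D1 directly.

**Procedure.**

1. Every plate will include undepleted cells, depleted cells with empty vector, and depleted cells with wild-type rescue, alongside the three variants.
2. We will confirm depletion and measure expression of each rescue construct, so that low protein abundance is not confused with low activity.
3. All wells will be imaged at the same time after depletion, using constant acquisition settings.
4. Nuclei and cell boundaries will be segmented from separate stains. Dividing, dead and saturated cells will be excluded by rules fixed before sample identities are revealed.
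5. Background will be subtracted from each cell's mean cytosolic intensity. These values will be averaged to give one value per condition in each experiment.
6. Rescue will be calculated as (E − V) / (E − W), where E, V and W are the cytosolic intensities for empty vector, variant and wild-type rescue. A value near one indicates localization like that with wild type, and a value near zero indicates no rescue.
7. We will report each variant's mean rescue and confidence interval across the four experiments.

**Quality control.** An experiment will count only if its empty-vector and wild-type controls are clearly separated, since the rescue fraction is unstable when its denominator is small.

**Decision rule.** Higher cytosolic RSL24D1 will be read as greater retention. Variants will be ranked by rescue, and those that consistently fall short of wild type at comparable expression will be classed as impaired in supporting release.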